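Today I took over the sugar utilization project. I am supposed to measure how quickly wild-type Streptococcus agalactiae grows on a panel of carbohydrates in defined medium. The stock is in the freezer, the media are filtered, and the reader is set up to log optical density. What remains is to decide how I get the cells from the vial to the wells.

Above all, I must keep my starters in Todd Hewitt and wash them into defined medium only when the plate is ready. Conditioning them beforehand is tempting, but a night or three in that medium can select mutants of FabT, the repressor of fatty acid synthesis, and I would be calling their growth wild type. Instead, I'll leave the first doubling or two out of my fits. I don't know how widely this selection holds across strains and recipes, so I'll sequence fabT from whole populations going in and coming out, watching for double peaks.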